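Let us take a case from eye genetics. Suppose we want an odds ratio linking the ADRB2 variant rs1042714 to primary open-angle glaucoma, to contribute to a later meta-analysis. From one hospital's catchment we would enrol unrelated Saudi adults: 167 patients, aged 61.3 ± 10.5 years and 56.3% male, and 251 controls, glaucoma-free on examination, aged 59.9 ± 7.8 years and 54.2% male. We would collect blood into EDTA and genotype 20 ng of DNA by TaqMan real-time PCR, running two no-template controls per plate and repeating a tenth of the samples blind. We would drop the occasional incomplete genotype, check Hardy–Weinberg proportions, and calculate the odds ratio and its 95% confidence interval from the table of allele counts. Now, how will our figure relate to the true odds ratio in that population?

I'll follow the sample from tube to genotype. EDTA chelates the magnesium that the polymerase needs, and haem and residual extraction alcohol can also inhibit PCR. To distort the odds ratio appreciably, they would have to cause miscalls or selectively lose one genotype. Routine purification leaves little of them, however, and inhibition generally weakens both alleles together. Adsorption to plastic is not allele-selective either, and 20 ng supplies roughly 6,000 copies of the locus, making random dropout negligible. Discarding occasional failures should therefore cost only a little precision.

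Could the primers or probes respond to something else? The common variant rs1042713 lies only 33 bases away, and a primer overlapping it could favour one haplotype. Blind repeats would reproduce that error. But assays are normally designed around such well-known variants, and substantial dropout would tend to show as odd clusters or a heterozygote deficit. Unequal brightness of the two dyes is handled by cluster calling. I see no reason to expect meaningful miscalling.

I also wonder about ancestry, given tribal structure and consanguinity in Saudi Arabia. Confounding would require cases and controls to come disproportionately from subgroups with different allele frequencies, which a shared catchment limits. An inbreeding coefficient of roughly 0.03 would increase the true standard error by only about 1.5%, so counting alleles remains reasonable.

I therefore expect our figure to be an approximately unbiased estimate of the population's allelic odds ratio, differing from it mainly through sampling error in either direction. Assuming a minor allele frequency of roughly 0.25, our 334 case and 502 control alleles give a standard error near 0.16 for the log odds ratio. An estimate of 1.0 would thus have a 95% interval of roughly 0.73 to 1.38. That is imprecise but suitable for pooling, reported with genotype counts and, because this is a C/G variant, the effect allele and strand.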